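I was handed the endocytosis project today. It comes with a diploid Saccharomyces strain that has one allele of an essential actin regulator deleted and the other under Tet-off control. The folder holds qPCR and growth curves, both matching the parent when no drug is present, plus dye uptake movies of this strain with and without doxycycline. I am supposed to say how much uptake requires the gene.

First I need to measure uptake in the wild-type parent, right beside the untreated strain. Every movie I have shows cells that lack one allele and the gene's normal regulation. If they already take up dye slowly, I am only seeing how much worse doxycycline makes them. The qPCR and growth curves can't settle that, since cells can pass both and still be impaired.

I'll also put the gene back into the conditional strain with about 1 kb of each native flank. Then I'll film all three strains with and without a dose that lowers the message but mostly spares growth, correcting for any drug effect on the parent.

With parent uptake as W, untreated as U and repressed as R, I'll look at U/W first. If its interval across independent cultures sits tightly around 1, the existing comparison will do. If it is low and the add-back repairs it, my answer is R/W, and R/U understates the requirement. I don't yet know which applies. Either way, I'll confirm it in a second transformant.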